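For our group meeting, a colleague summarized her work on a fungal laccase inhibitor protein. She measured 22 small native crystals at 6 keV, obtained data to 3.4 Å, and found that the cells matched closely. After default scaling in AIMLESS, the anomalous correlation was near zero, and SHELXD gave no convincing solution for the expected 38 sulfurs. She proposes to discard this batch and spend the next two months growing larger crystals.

Declaring these crystals useless could throw away a solvable structure. Leftover scaling errors can mask sulfur's roughly 1% differences, so this failure may belong to the merge. She should first combine all the unmerged, consistently indexed data in phenix.scale_and_merge, keeping Friedel mates apart, to gain local scaling and anomalous weighting. She should then repeat SHELXD and compare the two searches, because the benefit is not established for every protein. Only if the signal remains poor should she collect more, working toward several-hundredfold multiplicity and an overall I/σ well beyond 100.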